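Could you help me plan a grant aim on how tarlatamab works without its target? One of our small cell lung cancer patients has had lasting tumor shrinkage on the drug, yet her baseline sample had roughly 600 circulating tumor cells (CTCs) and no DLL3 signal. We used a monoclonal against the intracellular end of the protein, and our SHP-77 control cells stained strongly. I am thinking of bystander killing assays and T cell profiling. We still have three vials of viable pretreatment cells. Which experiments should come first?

The usual approach is to accept a well-controlled negative and search for another killing mechanism, but you have not yet shown that the target was missing. Your monoclonal reads the cytoplasmic tail, whereas tarlatamab engages the extracellular domain. A differently spliced tail could explain both the blank stain and her response. SHP-77 shows that the reagent works, but it cannot tell you which isoform her tumor made.

Describe your preliminary finding as "DLL3 cytoplasmic epitope not detected, extracellular domain not assessed," and make resolving it your first aim.

First, obtain an antibody that binds at or near the drug's site. Validate it with your fixation and thawing procedures before spending patient cells.

Second, deplete any remaining blood cells and set aside a portion for RNA. Avoid epithelial capture, which can lose DLL3-positive CTCs.

Third, do the most informative experiment, which is to stain her pretreatment cells for the extracellular domain without permeabilizing them. Define background on healthy donor blood. Express positive CTCs as a fraction of all CTCs, including cells that carry only DLL3 and no leukocyte markers. Do not transfer the provisional 25% threshold to this antibody without revalidating it.

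Fourth, reverse transcribe her RNA, then amplify and sequence the region encoding the tail, with SHP-77 in parallel. A gene-level expression value would conceal the difference you are looking for.

Finally, let the combined result shape the grant. Surface staining with an altered tail would suggest that the target was there all along. If both domains are negative and transcript is scarce, the sampled cells probably expressed little DLL3. Your other experiments then become more reasonable, although undetectably low antigen and unsampled lesions remain possible explanations.

Present splicing as a hypothesis. Support for it is slight, nobody knows how common it is, and this testing scheme is not clinically validated.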